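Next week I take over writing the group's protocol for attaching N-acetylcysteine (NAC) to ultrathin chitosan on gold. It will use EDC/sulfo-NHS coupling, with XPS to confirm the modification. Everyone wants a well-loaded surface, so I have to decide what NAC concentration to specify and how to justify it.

If I equated more sulfur with better grafting, I would write film damage into our protocol. Excess NAC thins this coating and deposits sulfur on the gold, so a steep rise probably means missing chitosan.

Because thinning also happens without that rise, I need ellipsometry against a buffer-only sample. A thinner film fails, as does one with a 162 eV peak or gold well above the low-NAC trace. Only passing films get compared for free thiol at 164–165 eV. I will accept low loading and specify 4 mg/mL at pH 6.5.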